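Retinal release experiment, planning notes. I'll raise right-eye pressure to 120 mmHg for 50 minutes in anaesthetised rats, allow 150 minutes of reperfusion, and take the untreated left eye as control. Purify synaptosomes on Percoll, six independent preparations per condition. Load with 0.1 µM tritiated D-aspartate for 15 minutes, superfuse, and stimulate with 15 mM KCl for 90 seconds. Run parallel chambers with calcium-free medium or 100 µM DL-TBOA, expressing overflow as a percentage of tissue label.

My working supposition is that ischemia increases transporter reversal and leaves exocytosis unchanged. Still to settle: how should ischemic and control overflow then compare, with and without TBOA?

Expected result: without TBOA, potassium-evoked overflow should be higher in ischemic synaptosomes than in controls. With TBOA, the excess should disappear and the two should be about equal.

Overflow has a calcium-dependent vesicular component and a component carried by reversed glutamate transporters. TBOA blocks the transporters without being transported itself, so it should cut ischemic overflow more, leaving the exocytosis that I suppose to be unchanged. Superfusion already minimises reuptake. In calcium-free medium, both groups should lose a similar absolute amount and the ischemic excess should persist. Expressing overflow as a percentage of tissue label allows for differences in loading.

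Could the left retina be altered too? Both eyes share the anaesthetic, so that does not explain a difference between them. The left eye keeps its blood supply, and any response to the opposite injury within 150 minutes should be slight beside 50 minutes of direct ischemia. A response in the same direction would only narrow the gap a little. I will keep the left eye as the control.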